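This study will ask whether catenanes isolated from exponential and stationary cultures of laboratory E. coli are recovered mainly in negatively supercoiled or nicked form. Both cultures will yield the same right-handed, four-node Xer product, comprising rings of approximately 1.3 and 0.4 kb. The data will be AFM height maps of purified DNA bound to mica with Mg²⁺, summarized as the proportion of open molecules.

No state will be assigned until shape has been calibrated against gel-verified controls of this catenane. Under Mg²⁺ deposition its supercoiled form can appear more open than its nicked form, so equating open with relaxed could invert the comparison between cultures.

Controls will come from one supercoiled isolate, half nicked and half sham-digested, with identical purification. Controls and unknowns will be applied for 5 minutes at about 5 ng in about 20 µl of 10 mM Tris, 25 mM MgCl₂. They will then be washed and imaged in 3 mM NiCl₂, 20 mM HEPES pH 7.4, at 0.5–1 nm per pixel.

Blinded scoring will cover approximately 100 molecules per control across three depositions. Crossing regions and branches will define open, taut, clustered, bow-tie and unclassified categories, whether or not topology can be traced.

A clearly more compact supercoiled control will permit the conventional interpretation. With any other outcome, we will report shapes descriptively and assign each isolate's state from its gel migration against the controls.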